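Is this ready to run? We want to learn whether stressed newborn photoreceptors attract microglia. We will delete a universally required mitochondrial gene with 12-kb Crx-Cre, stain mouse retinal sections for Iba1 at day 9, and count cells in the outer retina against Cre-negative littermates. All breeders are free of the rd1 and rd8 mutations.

Most reviewers would ask about those background degeneration alleles, but your breeders lack them.

My concern is that a lone promoter vouches for where the injury starts. Expression tools can select different cells in different tissues, and we then attribute everything to the familiar ones. The G42 reporter marks fast-firing neurons in one cortical region but slower ones in another.

Your driver also recombines in pigment epithelium and brain. Injured epithelium could summon microglia itself, making the photoreceptor signal look too strong. That needs testing for your gene, but with both cytosolic HSP90s deleted, this line gives retinal whorls and sick pups, while the 219-kb BAC-Crx-Cre blocks outer segments with layering and growth intact.

Switch to the BAC line before starting. Verify with tdTomato that the epithelium is unlabelled, look at bipolar cells too, and confirm protein loss in photoreceptors on sections.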